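A clean average of many brain scans invites the belief that its tissue labels are accurate. But if the program FAST began every classification from the same standard maps, the scans share a bias, apparently toward white matter, which partly survives averaging.

A dengue prevalence estimate can be similarly deceptive. Methods that work without confirmed diagnoses often take blood measurements within cases and non-cases to be constant across hospitals, and probably misread other hospital differences as disease frequency. Each procedure returns a built-in premise's error as a finding.

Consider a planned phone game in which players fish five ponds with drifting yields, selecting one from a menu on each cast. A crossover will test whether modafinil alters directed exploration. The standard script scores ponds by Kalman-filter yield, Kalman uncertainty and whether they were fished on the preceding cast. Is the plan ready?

The script's premise, counterpart to the maps and the constant blood measurements, is that earlier casts create no habit. The finding exposed to it is the uncertainty weight. In laboratory bandits, people repeat older choices and so seem to avoid uncertainty. If players do likewise, and modafinil weakens the tendency, a decrease in exploration could be missed. For this game, that remains a suspicion.

Revise the analysis first, because a one-cast bonus may not control perseveration. Add a trace of all casts, moving each pond's value a fitted fraction toward 1 when fished and toward 0 otherwise. Allow drug shifts on that fraction and the trace's weight. A fraction near 1 in both conditions would clear the original bonus. Also try replacing Kalman uncertainty with the number of different ponds fished since the last visit, a count that can fit laboratory choices at least as well, and cross-validate the four resulting models.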